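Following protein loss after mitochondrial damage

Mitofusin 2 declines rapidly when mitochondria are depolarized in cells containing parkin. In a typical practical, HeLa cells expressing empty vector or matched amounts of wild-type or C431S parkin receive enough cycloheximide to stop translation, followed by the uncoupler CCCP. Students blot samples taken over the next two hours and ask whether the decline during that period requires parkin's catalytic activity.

Compare the mutant with wild type directly. This comparison can mislead for steady-state protein levels, because C431S can lose transcriptional repression along with ligase activity. Such cases call for exporting intact parkin from the nucleus. With translation stopped, however, changes in mRNA cannot contribute to the decline.

Correct each band for loading, divide by that culture's own time-zero value, and plot the fraction remaining. Faster loss with wild type than with either C431S or empty vector supports ligase-dependent turnover. Count ubiquitinated forms as protein that has yet to be degraded.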